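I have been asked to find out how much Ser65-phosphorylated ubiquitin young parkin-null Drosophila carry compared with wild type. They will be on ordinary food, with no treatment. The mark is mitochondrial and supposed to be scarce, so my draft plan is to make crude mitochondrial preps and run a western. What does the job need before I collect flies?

The starting material needs rethinking. Untreated parkin nulls build up plenty of pS65-Ub, and it is obvious in whole-fly lysate, yet their crude mitochondrial fractions show no substantial increase over wild type. My draft could give me a tidy, repeatable blot and the wrong answer.

So I need cold RIPA with protease and phosphatase inhibitors, 180 µL for ten flies, and 1.4 mm ceramic beads. I'll beat them three times for 10 seconds, cooling in between, then leave them on ice for 10 minutes. I'll clear at 21,000 × g for 5 minutes, respin the supernatant for 10, and load 30 µg. I also need Pink1 nulls to confirm what the antibody is seeing.

What if someone wants fractions later? I would divide a batch of each genotype between the two preparations and compare equal protein on one membrane at one exposure. Merely seeing a band in the pellet wouldn't satisfy me. The mutant's lead over the control would have to survive.

For this job, I'm lysing the flies whole.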